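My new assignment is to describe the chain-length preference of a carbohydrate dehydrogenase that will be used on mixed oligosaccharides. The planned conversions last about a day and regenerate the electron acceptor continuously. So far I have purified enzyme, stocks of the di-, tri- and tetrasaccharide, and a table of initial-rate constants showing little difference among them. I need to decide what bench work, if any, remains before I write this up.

Apparent constants measured briefly on one sugar at a time need not predict which sugar disappears first when several share the enzyme. Even matching separate time courses can conceal a preference for longer chains. The cause is unknown, and the evidence is largely semi-quantitative and confined to one enzyme and two to four residues, so I must measure my own mixture.

1. I will run each sugar alone and in an equimolar mixture, in triplicate, with our intended acceptor system. A reasonable start is 5 mM of each sugar, 0.2 mM benzoquinone and threefold excess laccase activity in 10 mM ammonium acetate.
2. I will hold dehydrogenase near 1 mU per micromole of reducing ends, so the three-sugar mixture gets triple the amount of both enzymes.
3. I will sample at 1, 3, 7 and 24 hours, adjusting after a pilot. The partly converted samples matter most, because completion erases the differences.
4. I will quantify every sugar and acid by hydrophilic interaction chromatography with evaporative light scattering detection, giving each its own quadratic calibration. Complete oxidation with an oligosaccharide oxidase plus catalase will provide acid standards.
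5. For quick screening, I can use negative-mode electrospray mass spectrometry with ammonium chloride, where each deprotonated acid lies 20 m/z below its sugar's chloride adduct. Peak heights give product/(product + substrate), but this can substantially overstate conversion midway, so I will calibrate it against chromatography.
6. I will turn fractional conversions into selectivity, ln(1 − fA)/ln(1 − fB), and compare that with the kcat/KM ratio, allowing for uncertainty in both. Simple competition keeps it constant. If it drifts, I will test added products.
7. I will confirm that sugar plus acid is conserved at each length, because a contaminating hydrolase could make long chains seem preferred.

Until then, I can report only similar individual efficiencies, with the possibility that longer chains react first.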